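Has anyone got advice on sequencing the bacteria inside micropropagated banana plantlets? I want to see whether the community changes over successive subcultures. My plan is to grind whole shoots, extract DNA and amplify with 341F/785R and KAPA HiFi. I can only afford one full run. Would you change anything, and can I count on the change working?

I'd change the reverse primer, because your pair amplifies plant organelle genes and will probably leave few bacterial reads. Align against banana's organelle rRNA genes and pick a primer ending on a base conserved in bacteria but different in chloroplast. KAPA HiFi can edit that base away, so order one phosphorothioate bond between the last two bases, or move to non-proofreading Taq. Check your target groups in SILVA too.

No, you can't count on it. The mismatch nearly eliminates chloroplast reads in grapevine galls, leaving mitochondrial ones, but performance in banana isn't established and labs report mixed results. The protection is proven on other templates, while the grapevine success, apparently unprotected in a proofreading mix, is unexplained.

Before spending your run, sequence three extracts and a blank with both pairs, using the same enzyme and program. Count bacteria and each organelle separately. If host reads still limit depth, recheck the design and try C3-spacer blockers at or above primer concentration, though their effectiveness varies. If chloroplast nearly vanishes, switch and budget from your lowest bacterial fraction.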